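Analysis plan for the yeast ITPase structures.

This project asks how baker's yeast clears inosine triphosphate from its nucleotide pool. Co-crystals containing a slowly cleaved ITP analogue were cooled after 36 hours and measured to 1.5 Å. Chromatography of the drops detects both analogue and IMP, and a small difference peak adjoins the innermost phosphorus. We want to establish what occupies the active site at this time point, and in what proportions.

Product coordinates will come from identical co-crystals left, without replenishment, until omit maps show clear IMP and no outer phosphates. We will build that pose afresh and refine it with substrate against the 36-hour data, keeping phosphates tetrahedral and total occupancy at one.

IMP formed in place may keep its new oxygen where water attacked, despite lacking ordered metal or leaving group. Added IMP may turn away, leaving the peak unexplained and falsely suggesting an intermediate. With only one enzyme as precedent, we will check this against an IMP soak.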